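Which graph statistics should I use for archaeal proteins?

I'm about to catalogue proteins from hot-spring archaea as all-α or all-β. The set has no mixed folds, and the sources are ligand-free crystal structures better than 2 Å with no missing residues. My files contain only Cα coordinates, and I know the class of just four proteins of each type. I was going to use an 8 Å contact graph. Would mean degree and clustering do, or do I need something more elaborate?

Best answer: Keep those two statistics and shorten the contact distance to 5.5 Å. Your 8 Å graph would give overlapping classes, and you might go looking for elaborate descriptors when the cutoff was responsible. Don't round down to 5 Å, either. Clustering nearly disappears there and the classes no longer divide clearly, while the upper edge of the useful range is only about 6 Å.

Join every pair of Cα atoms less than 5.5 Å apart, including those adjacent in the chain. With E edges and N residues, mean degree is k = 2E/N. For a residue with d neighbours that share t edges among themselves, local clustering is 2t/[d(d−1)]. Its average over the protein is C.

With 50–80 labelled proteins per class, you could fit a logistic regression and sweep the cutoff on held-out families. Since you have eight in total, use the ready-made boundary C = 0.6191 − 0.0593k. Plot C against k, draw that line, use your known proteins to identify the all-α and all-β sides, and assign the others by where they fall.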